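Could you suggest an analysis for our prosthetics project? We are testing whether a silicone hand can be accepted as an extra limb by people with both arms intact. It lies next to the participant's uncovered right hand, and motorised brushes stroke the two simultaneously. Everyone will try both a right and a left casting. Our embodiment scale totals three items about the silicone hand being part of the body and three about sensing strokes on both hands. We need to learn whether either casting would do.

Split your scale, and compare the castings on the three ownership items alone. When the real hand is visible, synchronous strokes can be felt on both hands about equally with either casting, even though the wrong-sided one is owned less. Your total would dilute that loss and might make the castings look interchangeable.

Counterbalance the order and keep the ownership wording neutral, as in "The silicone hand felt like part of me." Average those items for each person and casting, then run a paired t-test. Expect a moderate effect needing around 25 participants, or around 50 if you confirm it through skin conductance responses to a threat to the casting.

Report the touch average as secondary. Strong touch on the left casting does not show acceptance as a limb. If you want to say that ownership is more sensitive to side, subtract each person's touch difference from their ownership difference and test the result against zero.

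Evidence for preserved touch is still slight, so pilot both subscales on your rig before fixing the sample size.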